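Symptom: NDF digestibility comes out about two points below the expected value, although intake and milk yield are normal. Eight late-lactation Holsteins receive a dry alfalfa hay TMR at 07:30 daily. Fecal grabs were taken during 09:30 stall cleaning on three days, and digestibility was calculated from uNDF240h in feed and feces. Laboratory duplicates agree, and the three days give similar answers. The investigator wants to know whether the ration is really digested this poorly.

Likely cause: The samples were taken two hours after feeding. Fecal uNDF240h and the resulting digestibility are usually lowest at 0–4 hours and near their peak at 12. Agreement between days cannot expose this bias.

Remedy: Resample for three days at 15:30, eight hours after delivery, or average samples from 19:30 and the following 07:30. Label the existing result as probably low, without adding a fixed correction. Since the timing evidence is slim, compare the new schedule with round-the-clock composites from several cows, and move it if it consistently errs in one direction.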